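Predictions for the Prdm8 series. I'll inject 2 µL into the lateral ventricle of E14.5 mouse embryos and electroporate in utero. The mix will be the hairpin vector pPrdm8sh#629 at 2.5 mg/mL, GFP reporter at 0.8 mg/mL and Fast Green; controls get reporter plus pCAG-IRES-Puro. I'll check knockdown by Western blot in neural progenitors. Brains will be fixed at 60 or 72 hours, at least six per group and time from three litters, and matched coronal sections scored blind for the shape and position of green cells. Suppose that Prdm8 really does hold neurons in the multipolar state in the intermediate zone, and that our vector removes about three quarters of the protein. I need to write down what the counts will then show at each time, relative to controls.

Let's imagine the blot looks fine but our counts mislead us. What went unseen? Our control expresses no hairpin, so it cannot reveal off-target silencing or overload of the microRNA machinery. Those effects can disturb cortical migration, but they usually stall cells. Here we expect an early exit from the multipolar state, which general sickness is unlikely to mimic. Masking would require a delay as strong as the effect of losing three quarters of Prdm8, and nothing particular to this hairpin suggests that. A scrambled hairpin and rescue with resistant Prdm8 would secure the attribution.

Could green cells lack the hairpin? Co-electroporation is efficient, and we have about three times as much hairpin vector by mass, so that should only slightly dilute the difference.

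At 60 hours, when many control cells are still multipolar in the intermediate zone, we predict fewer multipolar and more bipolar or unipolar cells after knockdown. At 72 hours, we expect the same direction, with a shift towards the upper intermediate zone and cortical plate, although the shape difference may narrow as controls convert. Shape is our firmer prediction, because becoming bipolar early doesn't guarantee faster migration.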